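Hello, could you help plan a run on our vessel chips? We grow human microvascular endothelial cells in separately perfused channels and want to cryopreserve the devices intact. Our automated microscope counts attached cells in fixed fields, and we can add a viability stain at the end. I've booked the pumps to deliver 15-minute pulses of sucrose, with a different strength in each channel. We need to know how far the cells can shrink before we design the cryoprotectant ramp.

Perfuse a matched NaCl series alongside your sucrose series, and adopt a limit that holds in both. Sucrose can do more harm to adherent endothelium than salt at the same nominal osmolality, so sugar channels alone may exaggerate sensitivity to volume loss. Salt channels alone could give false reassurance about sugar solutions. The evidence is narrow and other groups' results are mixed, so let your chips show whether there is a difference.

1. Make both sets in isotonic HEPES-buffered saline with calcium and magnesium, covering 500 to 4000 mOsm/kg at intervals of 500.

2. Weigh solutes against the mass of water. At molality m, sucrose contributes roughly m(1 + 0.095m) Osm/kg, while NaCl contributes 1.85m to 2.0m, increasing with concentration. Assuming ideal sucrose would put your strongest solution about 30% over target. Verify by osmometry, and flag any levels beyond the instrument's range.

3. Distribute both solutes and isotonic controls across the chips, with replicates, and take starting counts.

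4. Apply the 15-minute pulses and restore isotonic buffer, giving controls identical exchanges. Keep the flow gentle, since viscous sucrose exerts more shear at a given flow rate.

5. After 24 hours of culture, count live cells. Yield is each channel's final-to-starting ratio divided by the control ratio.

6. Fit Y = A + (1 − A)/(1 + (ΔM/B)^C) separately for each solute. Here Y is yield, ΔM is osmolality above isotonic, and A, B and C are fitted constants.

7. Overlay the fits. Similar curves favour shrinkage as the cause. Otherwise, recheck the solutions and review the images for peeling. Stripping by viscous washes and reduced shrinkage through salt entry are both unproven possibilities.

8. Set your ceiling below the earlier downturn. Dividing isotonic osmolality by this ceiling gives the smallest allowable fraction of osmotically active volume.

9. Try the entire cryoprotectant ramp and washout on spare chips. Swelling and chemical toxicity will each need their own tests.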